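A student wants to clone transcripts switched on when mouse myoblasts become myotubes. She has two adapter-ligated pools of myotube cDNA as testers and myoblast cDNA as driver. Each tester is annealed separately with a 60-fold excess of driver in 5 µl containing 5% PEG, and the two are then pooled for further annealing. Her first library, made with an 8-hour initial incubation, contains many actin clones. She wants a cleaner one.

**1. What is the usual remedy, and where does it go wrong?**

Most people would just lengthen the first hybridization. That improves subtraction but depletes the single strands that must later pair into molecules with both adapters. Only those molecules amplify exponentially. At constant PEG, going past roughly 18 hours can leave her with no library at all, and extra PCR cycles are no dependable rescue.

**2. How can she make a longer incubation pay?**

She must drive the second hybridization harder. After about 45 hours at 68 °C, she pools the tubes without melting them and raises PEG to 15%, increasing the strands' effective concentration. The stock volume is V × (target − current)/(stock − target), where V is the pooled volume. With 50% stock, that is 10 × 10/35, or about 2.9 µl. She anneals for 24 hours more before dilution, end filling and nested PCR.

**3. How should she judge success?**

Because the safe duration depends on the material, she first confirms that product forms. She then checks by qPCR that a myotube marker has risen and actin has fallen relative to the starting cDNA.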